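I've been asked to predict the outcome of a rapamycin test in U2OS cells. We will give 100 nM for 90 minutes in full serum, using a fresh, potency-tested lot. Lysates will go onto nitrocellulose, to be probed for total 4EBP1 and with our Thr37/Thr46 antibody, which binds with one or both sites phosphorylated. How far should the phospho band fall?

Dead drug is the obvious worry, but the tested lot disposes of that. What holds my attention is that different states feed one readout. Whatever fails to fall will cushion whatever does. I remember that kidney cells lacking Rac1 have excess contraction signalling just before division, yet mixed cultures look normal because the other cells dilute it.

Here the cushion could actually grow. Doubly phosphorylated molecules that shed one phosphate join the single form and remain visible. I can't predict the net change without knowing each form's share and response. The band might barely fade, and I would be wrong to call that resistance.

I'll propose using the antibody for capture instead. I'll digest 150 µg per lysate with both sites kept on one peptide, add equal heavy standards for each form, and capture overnight at 4°C. Then I'll measure each form against its standard by mass spectrometry and report separate treated/control ratios, corrected for total 4EBP1.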